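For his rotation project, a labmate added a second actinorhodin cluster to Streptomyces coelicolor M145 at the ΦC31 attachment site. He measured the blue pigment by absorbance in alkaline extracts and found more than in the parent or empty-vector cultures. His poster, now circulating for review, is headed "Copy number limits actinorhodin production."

The heading is premature, because the second cluster also occupies a different chromosomal neighborhood. One transplanted copy can yield as much as two, although it may offer no advantage. He should delete the native cluster, confirm that actinorhodin vanishes, integrate one verified copy at the same attachment site, and culture independent clones beside his existing strains. Pigment at the empty-vector level would support his heading, whereas pigment at the two-copy level would show that relocation suffices. Findings elsewhere are limited and mixed, so he needs to check this in M145.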